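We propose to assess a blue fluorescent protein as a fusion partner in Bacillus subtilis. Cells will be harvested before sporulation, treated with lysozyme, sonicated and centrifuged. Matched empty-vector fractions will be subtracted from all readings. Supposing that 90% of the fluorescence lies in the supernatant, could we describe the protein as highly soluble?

Review. Cellular autofluorescence is troublesome in the blue, but your subtraction covers it.

My concern is a readout that responds to several forms of one molecule, since their sum will exaggerate the form you want. Standard antibody tests overstate the active, three-chain blood protein ANGPTL3 because they also register single chains.

Your 90% could similarly combine dissolved protein with glowing aggregates. In E. coli, sonication can keep these from pelleting, probably through fragmentation, so you might endorse a tag that clumps. Evidence across labs is inconsistent, and for Bacillus this is a suspicion to test.

Call that result "extractable by sonication, solubility undetermined". To judge solubility, give a matched lysozyme-treated portion 15 minutes in mild detergent, such as B-PER at 4 mL per gram, without sonicating. Spin above 20,000 × g for 10 minutes and determine the share extracted. Run mEGFP through both routes to verify lysis. If it extracts fully while your protein needs sonication, suspect aggregation.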